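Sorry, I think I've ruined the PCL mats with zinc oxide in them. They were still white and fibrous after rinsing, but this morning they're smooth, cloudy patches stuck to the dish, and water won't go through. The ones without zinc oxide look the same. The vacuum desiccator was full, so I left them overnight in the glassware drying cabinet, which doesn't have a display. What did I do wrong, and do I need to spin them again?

They almost certainly melted, and yes, you'll need to spin them again because fused fibers can't be recovered. PCL melts at about 60 °C, which glassware cabinets often reach. Since the plain mats did the same, the zinc oxide isn't to blame. It's an easy mistake, and leaving a thermometer on that shelf for half an hour should confirm it.

- Dry the next batch at room temperature, loosely covered in a fume hood overnight, then in the desiccator if there's room.
- Lay the mats on plastic mesh or PTFE so they lift off easily.
- Keep every step below about 40 °C, and try an offcut first in unfamiliar equipment.

Check for unrinsed leftovers before you respin, and keep the melted patches if nonporous controls would be useful.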